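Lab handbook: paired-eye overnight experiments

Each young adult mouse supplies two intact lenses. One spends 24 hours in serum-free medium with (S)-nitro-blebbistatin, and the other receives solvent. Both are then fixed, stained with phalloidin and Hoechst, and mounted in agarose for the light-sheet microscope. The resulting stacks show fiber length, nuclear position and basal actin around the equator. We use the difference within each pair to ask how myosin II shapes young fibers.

The usual approach borrows 100 ng/mL FGF2 from explant differentiation, about a hundred times what intact lenses need. Even 5–25 ng/mL oversuppresses basal protrusions and packs tips more tightly. Pairing cannot correct a distortion that both lenses share.

1. Give both lenses **1 ng/mL FGF2** in M199 with 0.1% BSA, glutamine and antimicrobials. This keeps young fibers near normal, whereas omitting FGF2 produces extra protrusions and stress fibers.
2. Start nitro-blebbistatin at 40 µM, because fibers look abnormal at 50 µM. Match DMSO at 0.2%, which is tolerated.
3. Culture for 24 hours at 37°C in 5% CO₂. Longer cultures are not validated.
4. Fix additional lenses at dissection, since only uncultured tissue reveals what the medium changes.
5. Align fresh and vehicle stacks at the equatorial fulcrum, because normal shape varies with position. Expect smooth hexagons first, then lamellipodia posteriorly. Spiky hexagons suggest too little FGF2, while compressed tips without posterior lamellipodia suggest too much.
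6. If they differ, compare 0, 0.5, 1 and 5 ng/mL and keep the closest match. These doses rest on limited, mostly qualitative evidence.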